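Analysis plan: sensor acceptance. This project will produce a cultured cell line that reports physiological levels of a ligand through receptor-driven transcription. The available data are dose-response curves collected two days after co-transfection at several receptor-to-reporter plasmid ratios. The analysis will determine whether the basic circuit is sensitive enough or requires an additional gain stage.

Every existing curve comes from transiently transfected cells, which can appear over a hundredfold less sensitive than stable ones. Changing plasmid ratios leaves the suspected cause, uneven copy number, in place. We will therefore integrate the receptor by transposon, select for about ten days, and fit the pool's EC50 beside a transient control, matching reporter, medium and timing. Because the shift is not established across receptors, we will compare log EC50 over independent runs. Amplification will proceed only if stable cells lack graded physiological responses above the vehicle mean plus three standard deviations.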